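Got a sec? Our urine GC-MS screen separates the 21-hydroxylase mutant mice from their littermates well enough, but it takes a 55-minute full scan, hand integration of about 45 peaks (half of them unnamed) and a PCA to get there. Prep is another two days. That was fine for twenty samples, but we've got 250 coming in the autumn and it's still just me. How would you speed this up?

I'd turn it into a targeted assay with a single ratio as the readout. Use your existing twenty samples to pick three or four clean peaks that rise in mutants, probably progesterone metabolites, and two corticosterone metabolites that fall or hold steady. Unnamed peaks are fine if their retention indices and spectra are reproducible. Dividing one sum by the other cancels urine dilution and replaces the PCA.

Look first for tetrahydroprogesterone with three additional hydroxyls, which rises strongly in mutants of both sexes and may suffice as the numerator. Search your old scans for its calculated MO-TMS ions, m/z 683, 652 and 562, then check the whole spectrum and retention index, since isomers share them. Keep tetrahydrocorticosterone out of the male denominator, as it can be undetectable even in wildtypes.

Then I'd tackle the work in this order:

- Automate the integration, since that frees the most of your time. Give each marker one quantifier and two qualifier ions, and review only the flagged peaks. You can try this on your old files today.
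- Prepare batches of 24 to 36 samples, each with a blank and mutant and control pools. Hydrolyse one batch overnight while finishing the previous one. That makes about eight to ten batches, or roughly a month.
- Shorten the incubations. Try three hours at 55 °C for hydrolysis, an hour at 60 °C for oximation and two hours at 100 °C with TMS-imidazole. Overnight silylation mainly serves the hindered 17-hydroxyl of cortisol metabolites, which mice essentially lack. Compare against your current prep on split pools.
- Move to SIM with a faster oven programme. Ramp at 20 to 30 °C/min to just before your markers, slow to about 5 °C/min through them, and keep the bake-out. Around 20 to 25 minutes is realistic if the isomers stay resolved.

Before autumn, fix the cutoff and test it blind on twenty or so new samples, including heterozygotes and both sexes, as males and females may need separate cutoffs. Keep spare urine so borderline results can go through the long method.

If you only need to know which mice are mutants, ear-notch PCR beats all of this. If you need a biochemical phenotype and can get blood and LC-MS/MS time, plasma progesterone and corticosterone in 96-well format would cover all 250 in about a week once set up.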